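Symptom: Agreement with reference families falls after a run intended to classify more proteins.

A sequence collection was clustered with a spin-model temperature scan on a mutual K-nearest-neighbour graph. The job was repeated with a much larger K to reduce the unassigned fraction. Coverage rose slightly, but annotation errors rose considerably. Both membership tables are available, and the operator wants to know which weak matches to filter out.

The second run rebuilt the graph for every protein, including those already well placed. In superparamagnetic clustering, these proteins can supply most of the added errors, probably because extra links blur family boundaries. Filtering the newcomers may therefore discard mostly correct assignments and leave the damage in place.

Diagnosis: Match the tables by identifier and score shared, gained and lost sequences separately.

Error change = change among shared + errors among gained − former errors among lost.

A dominant first term means that established assignments deteriorated. This breakdown has had little testing, so calculate it before assuming the cause.

Remedy: Restart at K=2 and scan temperature. Freeze each cluster that melts without dividing into two or more subclusters of at least three sequences. Replace it with the member whose summed distance to the rest is smallest. Cluster those representatives with the unassigned sequences at K=6, and repeat at 20, 64 and all neighbours. Representatives keep their earliest assignment for scoring.

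Verification: Compare coverage and error against fixed-K runs at each stage, stopping when additions become too inaccurate. Early mistakes will stay frozen.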